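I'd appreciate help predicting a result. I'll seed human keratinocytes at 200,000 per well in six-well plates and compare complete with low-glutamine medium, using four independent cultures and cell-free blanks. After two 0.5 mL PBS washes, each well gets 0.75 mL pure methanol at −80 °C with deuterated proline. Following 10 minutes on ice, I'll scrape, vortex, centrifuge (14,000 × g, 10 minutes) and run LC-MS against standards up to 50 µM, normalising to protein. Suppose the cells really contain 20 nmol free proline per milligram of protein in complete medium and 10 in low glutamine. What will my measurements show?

Cold methanol stops metabolism, disrupts membranes and precipitates protein, releasing free amino acids into the supernatant. Proline is polar, so you might wonder whether it needs some water for full extraction, but it dissolves readily in methanol, and you have only a few nanomoles in 0.75 mL, orders of magnitude below its solubility. The solvent also exceeds the cell volume several hundredfold or more, so little will remain in the pellet after scraping and vortexing. Any small fractional loss should be shared by both conditions, and the deuterated proline corrects for subsequent handling losses and ion suppression.

Assuming roughly 0.1 mg of protein per well, your extracts will contain about 2.7 and 1.3 µM proline, readily measurable by LC-MS and well below your top standard. The cell-free blanks should be low by comparison.

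You should therefore measure close to 20 nmol/mg in complete medium and 10 nmol/mg in low glutamine, a twofold difference with ordinary scatter among the four cultures.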